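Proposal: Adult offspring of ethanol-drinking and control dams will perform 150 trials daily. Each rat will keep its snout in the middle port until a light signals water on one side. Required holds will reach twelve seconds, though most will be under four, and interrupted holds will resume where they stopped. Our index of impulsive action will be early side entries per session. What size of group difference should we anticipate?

Review: Your index asks two things of each event: that it begin, and that it persist long enough to reach the detector. Measurements of this sort show only the subset that passes both tests. Spectroscopists meet the problem when mapping where a sugar touches a protein. An important contact can vanish from the map because its signal becomes too broad to see, probably as the sugar binds and unbinds.

Your vanishing event is the rat that pulls out, checks itself and goes back. With those omitted, I would anticipate a small, perhaps nonsignificant increase even if the offspring are impaired. You might then report that exposure spares impulse control.

Please give these premature initiations equal standing with early entries. They occur several times as often, and exposure can raise them clearly at long holds while entries remain inconclusive. Define them as pre-cue withdrawals followed by a quick return with no side visit. Choose cutoffs for sensor flicker and disengagement blind to group. Then report both outcomes per trial, separately below and above four seconds, accounting for sex and litter.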